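A gold nanoparticle can carry five molecular hooks and catch nothing, even when bathed in a protein that grips them tightly. If their tethers are no longer than the surrounding polymer coat, the hooks probably sink into it. A shorter coat greatly improves the catch.

Certain antibody fragments likewise leave the closed HIV envelope protein untouched, probably because its three subunits cover one another's sites. A looser, still assembled version can let them attach. In each case, a target's surroundings decide whether it can be reached.

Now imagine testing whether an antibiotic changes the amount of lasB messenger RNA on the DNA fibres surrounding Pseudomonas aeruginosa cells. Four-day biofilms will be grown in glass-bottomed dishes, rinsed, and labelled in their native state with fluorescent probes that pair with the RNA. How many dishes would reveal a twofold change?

This target is also embedded in something, and covered sites go uncounted. With DNA acting as the coat, both groups will look almost blank. A pilot would measure the variability of background, and extra dishes would only lend confidence to a verdict of "no effect".

The DNA must be trimmed before probes can reach the RNA. Titrate the enzyme DNase I, RNase-free, for 30 minutes at 37°C, expecting to need 0.05–0.1 mg/mL. Choose the least that gives clear signal on continuous fibres, since too much destroys them. Then digest both groups identically, and calculate the number of dishes from that pilot.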